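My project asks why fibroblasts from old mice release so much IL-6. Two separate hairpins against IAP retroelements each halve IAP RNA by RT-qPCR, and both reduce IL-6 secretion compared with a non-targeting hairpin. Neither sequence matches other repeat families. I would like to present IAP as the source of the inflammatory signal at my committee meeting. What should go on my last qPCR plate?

Fill it with IAP and roughly five other endogenous retrovirus families that these fibroblasts express, however unrelated their sequences. Both hairpins could lower those indirectly by damping interferon or NF-κB activity at their promoters. That mechanism is unproven, but the plate will show whether the knockdown spreads.

Choose primers that exclude IAP, and add wells without reverse transcriptase. Compute each remaining fraction as 2^(−ΔΔCt), using reference genes and your non-targeting sample. Count a family as spared only when its confidence interval rules out a meaningful decline. If several decline, tell your committee that IAP's own share remains unresolved.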